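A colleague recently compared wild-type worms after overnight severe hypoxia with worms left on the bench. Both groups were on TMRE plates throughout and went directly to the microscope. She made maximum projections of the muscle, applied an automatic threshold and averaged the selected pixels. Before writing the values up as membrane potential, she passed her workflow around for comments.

This workflow could miss depolarization or even suggest hyperpolarization. Hypoxic wild-type mitochondria form protein aggregates that take up TMRE, and her projection and threshold preferentially select them. She should return to background-subtracted slices, outline mitochondria including the faint ones, and remove compact bright puncta with a margin of one resolution width, treating both groups identically. Each worm's leftover median, normalized to same-day controls, is the better estimate. Puncta counts and removed area belong in another panel. Running both versions will show how much exclusion matters in her images.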